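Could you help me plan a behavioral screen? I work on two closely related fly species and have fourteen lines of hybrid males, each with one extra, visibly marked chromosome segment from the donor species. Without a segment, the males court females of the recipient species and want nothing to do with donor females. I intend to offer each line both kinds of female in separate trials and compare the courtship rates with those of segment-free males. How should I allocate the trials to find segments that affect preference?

I would give nearly all your donor-female trials to F1 hybrid females instead. Your males probably have several reasons to reject a donor female, and a segment that removes one leaves the others standing. With a less objectionable partner, that same change can become visible.

I would also change your comparison. Extra segments or their markers can depress courtship, perhaps by half or more, making unremarkable lines differ from segment-free males. Ask which target each line prefers, and judge that against the other lines.

1. Try donor, F1 and recipient females with segment-free males and a few lines. You need a target that carries the donor cue and gets some courtship, though clearly less than recipient females. If donor females get a fair amount, keep them.
2. Verify that hybrids with the entire donor chromosome rank the targets the other way round. This shows that the substitute still measures the species difference.
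3. Assign half of each line to F1 females and half to recipient females. Budget about 80 males in each half for roughly 80% power to distinguish nearly half courting from about a fifth.
4. Watch each pair for 30 minutes, and count the male if he courts during three or more of them.
5. Within each line, subtract the proportion courting recipient females from the proportion courting F1 females. Run Fisher's exact test on the counts and Holm-correct across the fourteen lines. Significant positive differences are your candidates.
6. Retest candidates on recipient females perfumed with the donor pheromone, using solvent-treated females as controls.

Experience with this approach is slim, so repeat any hit and see whether an overlapping segment agrees. Keep the negative regions open as well, since an added copy cannot reveal a recessive donor allele.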